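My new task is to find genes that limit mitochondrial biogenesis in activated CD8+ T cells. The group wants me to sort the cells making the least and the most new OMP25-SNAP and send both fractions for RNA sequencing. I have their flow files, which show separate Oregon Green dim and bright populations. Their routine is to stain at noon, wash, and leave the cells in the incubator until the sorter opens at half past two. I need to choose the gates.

Those gates could give me a gene list about mitophagy. Nearly all such cells start out labeled, and two warm hours let the fast clearers turn dim. To sort on synthesis, I should finish staining as the sorter opens, wash cold, and sort immediately with chilling, checking background against tag-negative and freshly blocked cells.

Before paying for libraries, I'll also rewarm aliquots for two hours with 20 nM bafilomycin A or vehicle. If the dim population develops only afterward and the drug shrinks it, the old gates were selecting for turnover.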